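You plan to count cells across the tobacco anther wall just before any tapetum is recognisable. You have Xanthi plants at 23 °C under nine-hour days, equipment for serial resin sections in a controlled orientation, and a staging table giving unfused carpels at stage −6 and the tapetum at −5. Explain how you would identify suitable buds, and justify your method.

Oblique cuts could inflate the counts, but controlled orientation removes that worry. The real issue is whether a landmark in one organ can certify that something has not happened in another. It cannot if it develops so gradually that it looks much the same before and after the event.

Open carpels are a landmark of this kind. Selecting by them would admit anthers about a stage too advanced, and cells added later would be attributed to the pre-tapetal wall.

Under these conditions, the inner tapetum forms about two days before the carpel tips fuse, despite the order in the table. It is already visible when the pistil is around 0.6 mm long. I would therefore section buds ranging from the first carpel primordia to about that size, measuring each pistil in the sections. Within every bud I would score the carpels, inner tapetum and outer tapetum separately, and plot each against pistil length. I would make the counts in the buds with the longest pistils whose own anthers still show no inner tapetum.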